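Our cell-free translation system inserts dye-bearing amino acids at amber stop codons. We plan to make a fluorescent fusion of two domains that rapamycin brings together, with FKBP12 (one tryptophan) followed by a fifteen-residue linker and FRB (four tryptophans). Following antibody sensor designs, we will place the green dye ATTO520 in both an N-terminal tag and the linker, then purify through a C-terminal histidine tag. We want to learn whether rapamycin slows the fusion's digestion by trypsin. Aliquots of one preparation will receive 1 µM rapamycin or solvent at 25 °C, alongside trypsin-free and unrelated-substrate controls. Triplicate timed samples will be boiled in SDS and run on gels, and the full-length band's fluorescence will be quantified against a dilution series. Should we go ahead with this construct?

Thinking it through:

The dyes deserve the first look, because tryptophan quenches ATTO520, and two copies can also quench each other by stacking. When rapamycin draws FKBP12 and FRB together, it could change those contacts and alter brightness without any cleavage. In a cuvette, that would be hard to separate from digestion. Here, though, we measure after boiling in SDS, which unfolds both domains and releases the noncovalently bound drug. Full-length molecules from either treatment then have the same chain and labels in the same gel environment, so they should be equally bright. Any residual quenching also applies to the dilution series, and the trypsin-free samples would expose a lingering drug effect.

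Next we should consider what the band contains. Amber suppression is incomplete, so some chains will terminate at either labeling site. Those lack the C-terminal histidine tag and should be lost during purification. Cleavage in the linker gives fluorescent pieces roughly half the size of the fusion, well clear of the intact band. A clip close to the C terminus might go unresolved and be counted as intact. One near the N terminus could remove a dye, dimming the band while hardly shifting it. That would require a suitably placed lysine or arginine, and the lost signal would still come from trypsin cutting the fusion, scored identically in both treatments.

Could the labels themselves create apparent protection? They might influence cleavage, but aliquots of one preparation carry the same dyes in the same positions. Domain order and dye number would matter if we needed the folded protein to brighten on binding, whereas we only need denatured protein to be measurable. Direct inhibition of trypsin would show up with the unrelated substrate, and losses to precipitation or tube walls would appear in the trypsin-free samples.

We should go ahead with this construct as planned. Because fluorescence is read after unfolding and separation, I am confident that slower band loss, with those controls unchanged, would mean that rapamycin slows digestion.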